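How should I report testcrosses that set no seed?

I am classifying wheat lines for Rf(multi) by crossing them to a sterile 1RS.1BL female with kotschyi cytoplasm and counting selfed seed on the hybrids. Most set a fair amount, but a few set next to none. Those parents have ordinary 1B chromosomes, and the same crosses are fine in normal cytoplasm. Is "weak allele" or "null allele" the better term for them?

Accepted answer: Neither term is justified yet. Such hybrids can produce normally restored progeny one backcross later, with no increase in restorer dose, so the F1 can seriously understate what the allele does. Your normal-cytoplasm crosses establish only that the failure depends on the cytoplasm.

Put 1RS.1BL maintainer pollen on the sterile hybrids. Genotype the seedlings and keep the half or so that have one intact 1B, whose short arm must come from your line. Bag their heads and count seeds per spikelet, growing the tester, normal-cytoplasm controls and a known single-dose restorer with them. That restorer is your yardstick, because one copy gives only about two thirds of full set. If your plants equal it, report a functional allele. If they stay sterile, backcross further and try a different tester before reporting nonrestoration.

Don't self the hybrids and look for a 3:1 ratio instead. Pollen without the restorer competes badly in this cytoplasm, so the sterile class can nearly vanish.

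Nobody knows why these F1s fail, and observations are few. Recovery is the best bet, but check each line.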